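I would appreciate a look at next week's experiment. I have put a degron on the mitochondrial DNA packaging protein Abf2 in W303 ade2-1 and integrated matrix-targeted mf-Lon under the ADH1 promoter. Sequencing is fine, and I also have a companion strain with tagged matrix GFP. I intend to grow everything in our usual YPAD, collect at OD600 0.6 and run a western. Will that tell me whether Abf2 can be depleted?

That harvest would probably give you a false negative. Although ADH1 is constitutive, mf-Lon only clears matrix targets detectably in ade2 yeast when adenine becomes limiting and growth slows. Replace YPAD with a controlled shift.

1. Grow the strains at 30°C in synthetic complete medium with 2% glucose and 50 mg/L adenine to OD600 1.2–1.5. Save an uninduced sample.
2. Wash, then resuspend at about OD600 3 in synthetic medium with 1% glucose and 0–2 mg/L adenine. This is the decisive step. Keep a parallel culture in high adenine.
3. Shift protease-free and degron-free strains alongside, and collect them at matching times.
4. Sample hourly, since Abf2 may have its own timing. Expect loss after 2–3 hours, and plan the main harvest for about 4 hours.
5. Confirm GFP loss in your companion strain before harvesting for the western. The red pigment that develops will fluoresce in the mCherry channel.

For later functional work, express the protease in place of the PIM1 coding sequence. This is less efficient but gentler, whereas ADH1-driven protease itself alters nucleoids. Retain a protease-only control, because mitochondrial DNA levels can change.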